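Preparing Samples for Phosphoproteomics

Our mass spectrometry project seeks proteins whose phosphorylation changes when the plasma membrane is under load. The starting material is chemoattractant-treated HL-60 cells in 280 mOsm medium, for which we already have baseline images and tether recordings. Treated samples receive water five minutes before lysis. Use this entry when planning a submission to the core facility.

1. Pilot one, two and three volumes of water at unchanged chemoattractant concentration, because tension does not climb steadily with dilution.
2. Look for polarity loss, which suggests buffering has been exceeded. Expect it at 70 mOsm, but probably not at 140.
3. Compare each cell's tether force before and five minutes after treatment. Experience elsewhere is inconsistent, so check our cultures directly.
4. Submit samples from the least dilute condition that dependably elevates force. Weaker shocks could yield hits unrelated to tension, while harsher ones add side effects.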